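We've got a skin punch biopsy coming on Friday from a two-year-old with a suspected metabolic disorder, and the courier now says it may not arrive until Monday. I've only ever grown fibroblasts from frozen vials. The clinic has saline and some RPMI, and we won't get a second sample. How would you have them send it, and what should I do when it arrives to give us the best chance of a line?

Have them send it in sterile RPMI rather than saline. Fibroblasts usually grow well after three days in medium.

- Ask for a full, leakproof tube, ideally with penicillin/streptomycin, insulated at room temperature and never frozen or in formalin. If it waits at the clinic, refrigerate it.
- On arrival, wash in PBS with antibiotics, trim the fat and cut into 1 mm pieces.
- Place them dermis down in several scratched or gelatin-coated wells, let them stick for 15 minutes, then barely cover with DMEM, 20% FBS and antibiotics.
- Use two plates with separate medium bottles as contamination insurance. Keep them moist, but otherwise undisturbed for five days, then feed twice weekly.

Expect keratinocytes first and fibroblasts in one to three weeks. Wait six weeks before giving up, test for mycoplasma and freeze early.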